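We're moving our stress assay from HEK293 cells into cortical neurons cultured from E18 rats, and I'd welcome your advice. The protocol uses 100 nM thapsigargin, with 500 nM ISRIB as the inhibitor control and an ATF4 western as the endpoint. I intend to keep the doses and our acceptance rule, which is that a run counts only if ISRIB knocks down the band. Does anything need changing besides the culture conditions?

Change the acceptance rule and add a translation readout. At those doses, ISRIB suppresses ATF4 in HEK293 cells, but in embryonic rat cortical neurons it spares nearly all the induction while partly rescuing protein synthesis. You could end up rejecting good runs.

Results aren't uniform across labs, so begin with vehicle, thapsigargin, and thapsigargin plus ISRIB in your own neurons. For translation, you can treat for five hours, give 50 µM homopropargylglycine in methionine-free medium for half an hour, and image neurons after the click reaction. In sister wells, quantify nuclear ATF4 in MAP2-positive cells at six hours.

Why would the two cell types disagree? That remains unexplained. Perhaps neurons control ISRIB's target, eIF2B, differently, or perhaps this stress keeps ATF4 near its maximum despite partial inhibition, as it might in any equally stressed cell. Your plan is the same either way.

Accept runs in which ISRIB raises translation over thapsigargin alone. Where you need a control that lowers the ATF4 band, use the PERK inhibitor GSK2606414 at 2 µM.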